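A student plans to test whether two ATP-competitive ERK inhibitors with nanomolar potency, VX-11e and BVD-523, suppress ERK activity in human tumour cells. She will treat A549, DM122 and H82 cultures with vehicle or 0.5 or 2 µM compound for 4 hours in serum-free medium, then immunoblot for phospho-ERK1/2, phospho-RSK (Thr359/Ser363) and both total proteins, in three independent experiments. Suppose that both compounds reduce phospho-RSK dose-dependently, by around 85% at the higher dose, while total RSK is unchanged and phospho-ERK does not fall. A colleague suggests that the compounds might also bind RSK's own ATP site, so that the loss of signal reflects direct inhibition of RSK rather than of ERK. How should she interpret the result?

Your colleague's idea turns on which kinase puts those phosphates on RSK. Thr359 and Ser363 lie in the linker region and are phosphorylated by ERK, upstream of RSK's own activity. A compound occupying an RSK ATP site should reduce phosphorylation of RSK substrates, or autophosphorylation at Ser380, while leaving the ERK sites largely intact. To explain an 85% loss, binding would have to obstruct ERK's access or strongly promote dephosphorylation, and do so for both compounds. That is conceivable, but much less likely than two nanomolar ERK inhibitors inhibiting ERK at 0.5 to 2 µM. Unchanged total RSK also excludes loss of the protein.

The persistent phospho-ERK might look like a failure of inhibition, but that signal reports what MEK does to ERK. These compounds can block catalysis while ERK remains phosphorylated, and relief of negative feedback on the upstream pathway can even raise the signal within four hours. Its persistence also argues against the RSK result arising from a shutdown of signalling above ERK.

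She should conclude that both compounds suppress ERK activity in these cells, dose-dependently and strongly at 2 µM. The 85% describes the fall in this substrate's phosphorylation, which need not equal the exact fraction of ERK inhibited. The blots do not establish that the compounds never bind RSK, but such binding would not readily explain this readout, and she does not need to exclude it to draw her conclusion.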